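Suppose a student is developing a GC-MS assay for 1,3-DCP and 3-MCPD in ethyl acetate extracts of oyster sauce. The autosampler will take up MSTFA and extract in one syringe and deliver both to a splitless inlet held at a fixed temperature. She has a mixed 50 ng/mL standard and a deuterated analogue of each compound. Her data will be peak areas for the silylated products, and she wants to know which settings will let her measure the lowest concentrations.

**1. How do these peaks arise, and what does that mean for the inlet?**

Each peak represents analyte that both reacted with MSTFA during injection and reached the column. For these compounds, an inlet near 100 °C gives more response than the usual 200–250 °C, probably because MSTFA escapes a hot liner before the reaction finishes. Below 100 °C, peaks shrink and scatter increases. She should therefore start near 100 °C and, since results differ between labs, compare it with hotter settings on her instrument.

**2. How should she make the comparison?**

She should draw 1 µL of MSTFA, 0.2 µL of air and 1 µL of standard, and inject with 60 seconds splitless, in triplicate at 100, 150 and 250 °C. For a reference, she should heat 20 µL each of standard and MSTFA in a sealed, unpierced vial at 70 °C for 60 minutes, then inject 2 µL of it alone at each temperature.

She must compare raw areas, since the deuterated analogues suffer the same losses and leave ratios looking steady. For each compound, apparent yield equals the sandwich injection's area divided by the best reference area. This reflects both reaction and transfer, and she should expect less than half even at 100 °C.

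**3. How does she turn those areas into a working method?**

She should add both analogues to the sauce before extraction so that proportional losses cancel, and choose the temperature by the weaker analyte's strongest repeatable response. If cooling improves only the sandwich injection, she should use its best temperature. If cooling improves the reference too, she should use the cooler setting and also examine the liner and injection volume. If the hot inlet does as well or better, she should keep it hot.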